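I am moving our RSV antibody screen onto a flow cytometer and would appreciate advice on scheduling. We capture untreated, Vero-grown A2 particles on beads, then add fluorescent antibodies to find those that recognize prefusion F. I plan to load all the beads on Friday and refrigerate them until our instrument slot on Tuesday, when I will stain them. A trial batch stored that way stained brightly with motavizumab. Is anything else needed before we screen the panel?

Move the harvest to Tuesday, or fix the particles as soon as you collect them. Capture on beads should not be expected to stop F from refolding irreversibly, and unfixed A2 loses nearly all its prefusion form within three refrigerated days. Motavizumab stains both forms, so bright beads could still miss your best antibodies.

1. Harvest around 60 hours after infection by scraping and clarifying cold, without sonication. Load, stain and read unfixed particles that day.

2. Include AM22 and motavizumab, with capture that blocks neither. Calibrate both against stabilized prefusion protein in the linear range, and divide the AM22-derived concentration by the motavizumab-derived concentration.

3. For storage, test fresh virus in roughly 0.016–0.18% formaldehyde for 12–24 hours at room temperature, alongside untreated virus. Too little allows decay, and too much suppresses both signals. Choose the middle of the range retaining a high ratio and total F.

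4. Dialyze into 550 mM sodium chloride, store at −80 °C, and verify inactivation separately.

These conditions rest on limited ELISA evidence, so compare fresh, aged and fixed particles on your beads before screening.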